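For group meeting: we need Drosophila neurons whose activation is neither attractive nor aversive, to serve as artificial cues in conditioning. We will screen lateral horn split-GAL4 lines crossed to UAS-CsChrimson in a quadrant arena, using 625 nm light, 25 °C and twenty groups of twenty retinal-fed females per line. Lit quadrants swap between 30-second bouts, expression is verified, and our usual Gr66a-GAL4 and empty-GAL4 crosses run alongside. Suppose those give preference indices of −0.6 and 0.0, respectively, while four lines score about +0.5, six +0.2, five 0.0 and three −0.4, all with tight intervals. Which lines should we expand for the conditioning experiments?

The five lines at 0.0 look like the natural picks, since they match both indifference and our negative control. They could score zero because stimulation failed, but the flies are retinal-fed, expression is verified, and other lateral horn lines respond in both directions, so the light is probably reaching central neurons. A favoured corner of the arena should cancel when the quadrants swap, and twenty groups per line with tight intervals leave little room for noise.

What needs more thought is whether zero is where an unaffected fly of this genotype would land. Flies are not completely blind at 625 nm, and their response to the light itself can vary with genetic background and eye pigmentation. Our usual empty-GAL4 is a single-insertion stock, whereas the split lines carry two hemidriver insertions and their own background. It tells us how that control cross responds to red light, which need not be how the split crosses respond. Gr66a shows that the rig can drive avoidance, but cannot locate their baseline either.

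The scores make this more than a formality. Both the median and the largest group of our eighteen lines sit at +0.2. If many lateral horn types carry no valence, that cluster could simply be split flies mildly attracted to the light. The five at zero would then be mildly aversive, with activation cancelling the attraction, and we would be building a bias into every conditioning experiment. It is also possible that the baseline really is zero and six lines are weakly attractive. These numbers cannot distinguish the two, and they lead to entirely different stocks.

So we will hold off expanding until we have run an empty split-GAL4, matched for landing sites and background, crossed to the same CsChrimson stock under identical conditions. We will then expand whichever lines match it. We lean modestly towards the six at +0.2, but are much surer that one extra cross is worth the wait.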